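Why might a working inhibitor leave a blot almost unchanged? On endothelial cells in serum, annexin A2 is cut by both plasmin and a chymotrypsin-like enzyme. Block either, and the other still makes a fragment of similar size. Block both, and the protein stays largely whole. Whenever two agents yield the same visible result, testing them singly can understate each.

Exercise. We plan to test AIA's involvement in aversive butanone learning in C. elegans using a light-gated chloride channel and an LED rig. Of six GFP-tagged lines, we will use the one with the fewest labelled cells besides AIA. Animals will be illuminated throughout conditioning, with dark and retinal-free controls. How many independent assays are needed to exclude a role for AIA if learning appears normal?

Solution. The calculation assumes that disabling one element must shift the final score if that element matters. A parallel route breaks this assumption by holding the score steady. Think of AIA as one protease, other neurons as the second, and learned aversion as the fragment. More assays could simply tighten the interval around a misleadingly small effect.

With the histamine-gated silencer HisCl1, restricted AIA lines can learn normally, probably because of compensation, whereas a broader gcy-28d line hardly learns. The same is a reasonable suspicion with light, so no sample size makes this design sufficient to exclude AIA.

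Because the partner neurons are unknown, there is no second inhibitor to choose. Pilot the broader lines instead, seeking a light-dependent learning defect with normal odour attraction. In such a line, express sense and antisense RNA against the channel from the long ins-1 promoter, and check which cells lose fluorescence, particularly ASI. Use the pilot's variability to calculate replicates for the informative comparison: whether illuminated animals learn better with AIA spared than with the whole set silenced.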